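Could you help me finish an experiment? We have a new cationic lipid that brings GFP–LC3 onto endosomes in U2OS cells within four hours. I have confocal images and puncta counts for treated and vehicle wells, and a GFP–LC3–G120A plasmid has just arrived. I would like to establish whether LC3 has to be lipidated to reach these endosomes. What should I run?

The usual test compares the two reporters in wild-type cells, but those cells still lipidate their own LC3, which may take the mutant's place on endosomes. G120A can therefore stay diffuse even when lipidation is dispensable.

Add ATG5-knockout U2OS cells, and confirm by immunoblot that they lack LC3-II even after chloroquine. Express each reporter separately in knockout and parental cells. Give all four combinations vehicle, your lipid, or two hours of starvation, which should induce puncta only with normal GFP–LC3 in parental cells. Subtract each combination's own vehicle count, because knockouts accumulate p62 aggregates that bind unlipidated LC3.

If your lipid recruits both reporters in knockouts, lipidation is unnecessary, whatever G120A does in parental cells. If only the normal reporter in parental cells responds, a requirement is supported, provided the endosomes still form in knockouts. If only the normal reporter responds in knockouts, investigate residual or ATG5-independent lipidation.

Finally, check puncta against an endosomal marker, and blot saponin-extracted knockouts for treatment-dependent retention of endogenous LC3-I.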